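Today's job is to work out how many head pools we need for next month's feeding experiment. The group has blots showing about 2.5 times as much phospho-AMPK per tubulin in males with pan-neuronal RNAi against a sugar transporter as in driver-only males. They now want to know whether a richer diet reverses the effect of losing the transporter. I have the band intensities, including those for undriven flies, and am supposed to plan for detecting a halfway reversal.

Halfway to what? The calculation depends on how much of that rise belongs to the transporter, and these blots cannot tell me. Simply driving a hairpin in neurons can lift head phospho-AMPK about two- to threefold. We could spend the month trying to feed away a response to RNAi. Checking the transcript or adding another transporter hairpin would not protect us.

So I need to establish the effect before sizing the experiment.

1. I will cross our driver to a GFP hairpin matched for background, vector, hairpin type and insertion site, and to two or three hairpins against genes with no expected tie to AMPK.
2. I will grow these alongside the knockdown, driver-only and undriven flies, then probe shared gels for phospho-AMPK, total AMPK and tubulin.
3. GFP hairpin over driver-only will give me the nonspecific rise. I cannot borrow a correction factor, since the evidence is sparse and our driver may behave differently.
4. Knockdown over GFP hairpin will give me the transporter's effect, R. I will test it directly, calculate its interval, and see whether the knockdown clears the other control hairpins.
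5. If it does, I will arrange confirmation by neuronal CRISPR and plan around ln(R)/2, a halfway reversal on the log scale, using the variance among independent pools.

This could change the budget enormously. Supposing the GFP hairpin doubled the signal, R would be 1.25. Sample size scales with the inverse square of the effect, so we would need [ln(2.5)/ln(1.25)]², or about seventeen times, as many pools.

The feeding experiment also needs GFP-hairpin flies on both diets, because the real question is whether diet shrinks R. If the knockdown sits among the control hairpins, the transporter might still matter, but we have no demonstrated effect to reverse. I will send the group the crosses today and the sample size afterward.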